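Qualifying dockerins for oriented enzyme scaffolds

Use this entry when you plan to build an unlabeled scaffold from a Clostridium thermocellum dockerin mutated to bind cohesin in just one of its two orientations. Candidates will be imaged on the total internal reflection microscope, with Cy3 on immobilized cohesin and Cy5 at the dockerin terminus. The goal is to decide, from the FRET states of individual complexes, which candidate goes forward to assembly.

Most people would pick whichever candidate shows one FRET state where wild type shows two. That rule fails for Ruminococcus champanellensis dockerin R191A/L195E: a terminal DBCO-Alexa Fluor 647 label disfavors an orientation that is still the majority in dye-free pulling. The bias with our proteins and cyanine dyes is an open question, so start as follows.

1. Split each shortlisted mutant into labeled and unlabeled portions. Test the mutant itself, because two wild-type states don't clear a label.
2. Set up one readout that needs no fluorescence. Try force microscopy first, pulling at 400 nm/s with site-specific tethers. Require a ddFLN4 marker to unfold on each partner, which selects properly tethered complexes.
3. Check that unlabeled wild type gives distinguishable signatures for both orientations. Otherwise an absence means nothing, and you need another dye-independent readout.
4. Measure both portions alike, close to the assembly buffer and binding time, so that a difference reflects labeling.
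5. Advance only candidates whose unlabeled portion lacks the targeted orientation.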